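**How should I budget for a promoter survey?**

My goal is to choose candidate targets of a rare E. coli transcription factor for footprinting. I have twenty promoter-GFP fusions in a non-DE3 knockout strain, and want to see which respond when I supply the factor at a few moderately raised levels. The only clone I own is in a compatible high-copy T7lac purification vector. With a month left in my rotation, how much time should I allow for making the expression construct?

**Best answer**

Allow a few days for a blot first, because your clone may already do the job. Lacking T7 polymerase does not necessarily stop such plasmids from giving IPTG-tunable, above-native expression. In one reporter strain, try 0, 3, 5, 10, 15, 100 and 1000 µM IPTG, and immunoblot equal total protein from cultures at the same density. Survey the promoters at doses giving distinct protein levels, each against equally treated empty vector, and footprint the responders. This has not been widely validated, so reserve a week for subcloning in case the protein is undetectable or unadjustable.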